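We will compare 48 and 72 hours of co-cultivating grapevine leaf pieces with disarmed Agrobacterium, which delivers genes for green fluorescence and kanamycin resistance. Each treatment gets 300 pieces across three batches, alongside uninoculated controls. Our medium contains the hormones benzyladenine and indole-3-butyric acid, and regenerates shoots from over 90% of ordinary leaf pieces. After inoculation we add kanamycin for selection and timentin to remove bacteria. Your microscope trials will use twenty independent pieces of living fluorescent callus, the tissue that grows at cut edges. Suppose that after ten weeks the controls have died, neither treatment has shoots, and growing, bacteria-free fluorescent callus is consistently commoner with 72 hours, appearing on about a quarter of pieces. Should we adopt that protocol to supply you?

The absence of shoots stands out on a medium that normally regenerates over 90% of leaf pieces. Inoculation and kanamycin can both suppress regeneration, and the grapevine cells that take up the genes are often not those able to form shoots. That would matter if transgenic plants were needed. The microscope trials use living fluorescent callus, however, so the material is collected before the step that failed.

The next question is whether the glow belongs to transformed plant cells. Agrobacterium carried along with the tissue could mislead, but the callus is bacteria-free. Transient expression fades within days to a few weeks as unintegrated DNA is degraded and diluted, so it cannot reasonably explain a signal at ten weeks. Wounded or dying tissue can autofluoresce, but this tissue is growing under selection that killed the uninoculated controls. Together these observations point strongly to stable transformation. Some calli may include nonfluorescent cells, which would still leave them within the stated requirement.

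Supply also looks sufficient. A quarter of 300 is about 75 leaf pieces bearing fluorescent callus, against a need for twenty. Calli from separate leaf pieces arise from separate transformation events, so they are independent. Even if half were lost during excision and transfer, about 37 would remain.

Finally, the advantage of 72 hours could in principle reflect one lucky batch, but it is consistent in a comparison spanning three. The usual costs of longer co-cultivation are bacterial overgrowth and tissue death, and both are already accounted for in a count of clean, growing callus at ten weeks. Even if the margin over 48 hours were somewhat overestimated, the yield itself would remain ample.

Yes, on those results the 72-hour protocol should be adopted as it stands. It is very likely to supply the twenty independent pieces of living fluorescent callus with plenty to spare, and the lack of shoots has no bearing on that use.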